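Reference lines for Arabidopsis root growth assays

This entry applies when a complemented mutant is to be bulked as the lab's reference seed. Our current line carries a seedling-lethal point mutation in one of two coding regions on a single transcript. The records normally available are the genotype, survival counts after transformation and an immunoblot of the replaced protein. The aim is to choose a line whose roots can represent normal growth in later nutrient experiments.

1. Transform with both coding regions intact and naturally arranged, under a promoter known to rescue. This is the key step, because a mutation can deplete both products of a message. Replacing one may give surviving plants whose weak growth masks treatment effects.
2. Immunoblot the other protein in replicate samples of wild type, mutants, and single-gene and two-gene rescues, harvested before mutants die. An intact reading frame does not guarantee expression.
3. Divide each signal by its loading control, then by the wild-type ratio. A shortfall corrected only by the two-gene construct shows that both products are affected.
4. Score every seedling before thinning, including traits linked to the other gene, and compare roots with background-matched wild type. Thinning first hides partial rescue.
5. Compare zero, one and two transgene copies in wild type, with insertion-site controls, to detect harm from excess dosage.
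6. Accept a single-gene line if the other protein is demonstrably normal. This precaution derives from one fly allele, so your measurements decide whether it applies here.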